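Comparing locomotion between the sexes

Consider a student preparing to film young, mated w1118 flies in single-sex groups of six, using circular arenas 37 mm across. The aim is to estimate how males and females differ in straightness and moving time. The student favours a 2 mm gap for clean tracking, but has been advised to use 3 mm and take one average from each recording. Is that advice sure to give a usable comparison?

Yes, it avoids the extra shift caused by lowering the lid to 2 mm, and the averages largely withstand tracking swaps. It does not establish that behaviour at 3 mm is free of all distortion.

At 2 mm, these flies still walk, but their paths are less straight and they spend more time moving in the centre. Relative to normal variation, the locomotor shift is roughly one and a half times as large in females. Giving both sexes the same low lid therefore does not cancel its effect. The female's larger body is one possible explanation, but the sexes might respond differently at any size, so size matching is no dependable substitute.

Proceed as follows.

1. Set the distance from the floor to the underside of the lid to 3 mm for both sexes. This is the most important step.
2. Put only one sex, genotype and treatment in each arena, so that any swap occurs between flies of the same experimental group.
3. Calibrate the image and draw a boundary 3 mm inside the wall. Calculate metrics separately for the edge and centre, because whole-arena values can mask changes in males' central moving time and spacing.
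4. For each metric and zone, average over the flies in the video. A swap mostly moves a stretch of track from one fly's record to another's, leaving the group mean little changed.
5. Compare the sexes with each video as one observation. Draw no conclusions about individual flies.
6. Check a sample of footage for any metric that depends on which flies meet.

Work that follows individuals or mixed groups, such as courtship, still needs swaps prevented and corrected. For the student's single-sex comparison, build at 3 mm and analyse the video means.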